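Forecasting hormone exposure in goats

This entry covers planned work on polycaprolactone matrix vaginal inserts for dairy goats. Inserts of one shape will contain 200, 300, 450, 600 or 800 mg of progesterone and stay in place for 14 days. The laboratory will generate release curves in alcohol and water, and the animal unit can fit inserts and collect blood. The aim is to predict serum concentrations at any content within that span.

A laboratory curve records drug escaping into a solvent that readily accepts it, and an animal need not draw it out in proportion. In women's same-size silicone rings, worn around 18 days, going from 375 to 1500 mg of progesterone roughly triples solvent release but leaves delivery almost unchanged. Whether goat inserts level off too is an open question. If so, solvent scaling would overrate the stronger ones.

1. Place a few 300 and 800 mg inserts for 14 days, then subtract residual drug from loading. This measurement matters most, because it shows actual release. Both must remain far from empty.
2. Run unused inserts for 15 days in 250 mL of 60/40 isopropanol/water at 37 °C and 120 rpm. Sample at least daily with medium replacement, adding hours 1, 2, 4, 6, 7 and 8 to catch the burst.
3. Compare high-to-low release ratios, since agreement permits scaling over that range. If only the solvent separates the loadings, calibrate each from recovered inserts. If the animal ratio is intermediate, add another loading too. Curves in plain water are no substitute, because a vessel can saturate when an animal does not.
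4. For calibration, begin by trying the ring procedure. Fit P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), which splits cumulative release into a burst P0, a fast pool A and a remainder B = loading − P0 − A.
5. Divide α and β by (1 + γ), selecting each loading's γ to reproduce mean release in goats. This ties the curve to delivery.
6. Once at least four loadings are calibrated, fit a quadratic of γ against loading. Stay inside their span, because nothing constrains it outside.
7. Feed the slowed curves into a population serum model. Omit 450 mg, refit and predict it to test the procedure, targeting errors within 10% for average total exposure and peak.

A technician asks, "Do we actually know why the rings level off?"

Not for certain. The leading explanation is that progesterone dissolves poorly and saturates the little vaginal fluid available. Step 1 reveals a plateau whatever produces it, so schedule that step first.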